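Dear colleague,

Anyone fermenting the yeast Pichia would assume that the ammonia added for pH control also takes care of nitrogen. Yet in diluted salts the ammonium reserve is small, and secreted protein can suddenly be destroyed, possibly by proteases from starving cells. Ammonium chloride added beforehand guards against this.

Water engineers can be caught out as well. Filter carbon loaded with sucrose grows few bacteria in a sealed flask of groundwater, because the minerals are soon spent. In a flowing column the same sugar does well, probably because the water replenishes them. In each case, a supply that everyone took for granted is smaller than it seemed.

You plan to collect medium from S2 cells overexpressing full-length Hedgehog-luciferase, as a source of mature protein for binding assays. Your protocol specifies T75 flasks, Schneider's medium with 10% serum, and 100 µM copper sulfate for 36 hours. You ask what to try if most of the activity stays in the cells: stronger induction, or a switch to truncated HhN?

What you are taking for granted is the serum. Like the ammonia or the groundwater, it is the sole source of something essential, in your case the cholesterol that Hedgehog consumes as it cleaves itself. Insect cells make none. Your product would linger inside as precursor, looking just as though its anchor prevented release. More copper would probably add to the backlog, and HhN would cost you the cholesterol modification you want.

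Try cholesterol first, since complete medium can contain too little. It increases cleavage and secretion of the full-length fusion, although it does not lift HhN secretion. Use a water-dispersible concentrate at the supplier's 1× strength for five days, then induce in fresh medium containing the same dose. Run a carrier-only flask alongside. If cholesterol was limiting, both the cleaved share on a lysate blot and the activity released should rise.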